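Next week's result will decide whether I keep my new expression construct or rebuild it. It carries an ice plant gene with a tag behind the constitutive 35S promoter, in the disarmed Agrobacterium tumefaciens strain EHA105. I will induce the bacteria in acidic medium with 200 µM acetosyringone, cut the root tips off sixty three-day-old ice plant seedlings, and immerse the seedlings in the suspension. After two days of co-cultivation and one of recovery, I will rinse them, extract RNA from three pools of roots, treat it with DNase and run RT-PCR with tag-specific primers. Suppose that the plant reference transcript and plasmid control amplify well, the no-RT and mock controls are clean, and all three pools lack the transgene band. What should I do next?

Three blank pools would look like a broken construct, but would I see anything different if a perfect construct never entered the root cells? The reference transcript shows that plant RNA survived and was copied. The plasmid shows that the primers work on DNA. The clean no-RT and mock reactions guard against false positives. None of these requires any T-DNA to have reached a plant nucleus, so both explanations predict exactly the same gel.

Is failed delivery plausible despite the induction and wounding? Acid and acetosyringone switch on the bacterial virulence genes, and cutting gives access, but attachment and transfer also depend on the host and tissue. Nothing described establishes that EHA105 delivers well to these young ice plant roots. Even if the cotyledons took up DNA, a root harvest would miss it. And if only a few cells at the cut were transformed, whole roots could dilute their transcript below detection. Would sixty seedlings protect me? They make bad luck unlikely, but all share one strain and protocol, so poor delivery would affect every pool together.

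Could the harvest simply be too early? Transient expression is usually detectable within two to four days, so three is reasonable. Could the tag destabilise the protein? That would not ordinarily remove the RNA being measured. Neither gives me a reason to change anything.

What would separate delivery from construct failure? I need a proven cassette put through the same procedure. An intron-containing GUS reporter suits this because bacteria cannot splice it, so staining shows expression by plant cells, and shows where.

I would keep the construct for now, as I am confident this negative cannot justify rebuilding. Repeat the infection alongside a proven 35S intron-GUS vector in EHA105, ideally adding it next week, and check both by RT-PCR as well as staining the reporter seedlings. Blank reporter roots point to delivery, whereas strong reporter expression with your transcript still absent would make the construct the likely culprit.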